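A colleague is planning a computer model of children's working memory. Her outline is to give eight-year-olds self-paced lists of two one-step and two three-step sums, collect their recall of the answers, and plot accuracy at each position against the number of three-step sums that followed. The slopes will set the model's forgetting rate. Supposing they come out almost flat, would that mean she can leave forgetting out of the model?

Flat slopes can arise when two effects offset each other. Children this age recall long-sum answers worse than short-sum answers, and your fixed mix tends to give the easier answers the longer waits. Real forgetting could be hidden, and the model would inherit that error.

Refit recall using position, the length of the answer's own sum and the number of later long sums together. A slope that shrinks when own length is removed suggests masking. Keep forgetting in the model for now, and set its rate from the adjusted fit.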